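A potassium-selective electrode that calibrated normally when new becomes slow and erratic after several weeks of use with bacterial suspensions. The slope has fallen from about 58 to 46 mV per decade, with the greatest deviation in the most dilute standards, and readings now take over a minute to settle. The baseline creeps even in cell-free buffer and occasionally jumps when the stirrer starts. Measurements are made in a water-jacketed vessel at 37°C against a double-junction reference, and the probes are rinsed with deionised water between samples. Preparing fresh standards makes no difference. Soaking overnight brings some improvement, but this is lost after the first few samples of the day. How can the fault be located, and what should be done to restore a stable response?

The likeliest fault is a fouled or exhausted potassium membrane, which explains the slow response and loss of slope in dilute standards. The jumps on stirring suggest a partly blocked reference junction as well.

To locate it, measure 0.1, 1 and 10 mM KCl at constant ionic strength, substituting a known good reference and then a good potassium electrode. Expect close to 61 mV per decade at 37°C.

1. If the fault follows the potassium electrode, wash it as the manufacturer directs and condition it overnight in 10 mM KCl. Since soaking gives only brief relief, you will probably need a new membrane or module. Avoid solvents and detergents, which damage PVC membranes.
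2. If it follows the reference, clean or replace the junction and renew both solutions. Use a potassium-free outer electrolyte, such as 0.1 M lithium acetate, because escaping KCl causes creep and flattens the dilute end. Keep the fill hole open during use.
3. If only the jumps remain, dislodge bubbles, move the probes away from the stir bar, and check the cables and the earthing of the stirrer and circulator.

Afterwards, rinse with assay buffer between samples and remove cells promptly. Accept the electrode when it gives at least 55 mV per decade and settles within about 30 seconds, and recheck a standard every few samples.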